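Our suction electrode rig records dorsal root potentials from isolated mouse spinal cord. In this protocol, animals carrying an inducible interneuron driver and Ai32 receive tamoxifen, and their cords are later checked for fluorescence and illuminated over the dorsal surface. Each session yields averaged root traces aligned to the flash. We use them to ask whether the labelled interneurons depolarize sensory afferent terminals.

A flat trace soon after induction could wrongly exclude interneurons that never fired.

1. Wait three weeks or more after tamoxifen, because one-week photocurrents are generally subthreshold despite visible labelling.
2. Patch labelled cells and confirm spiking under this rig's light, because that timing rests on one line.
3. Count spikes per flash at 0.1, 2 and 10 Hz, even in constitutive lines. Some populations falter at 2 Hz while others, in other setups, follow 10 Hz, for untested reasons.
4. Collect root potentials only at verified rates, so that silence is interpretable.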